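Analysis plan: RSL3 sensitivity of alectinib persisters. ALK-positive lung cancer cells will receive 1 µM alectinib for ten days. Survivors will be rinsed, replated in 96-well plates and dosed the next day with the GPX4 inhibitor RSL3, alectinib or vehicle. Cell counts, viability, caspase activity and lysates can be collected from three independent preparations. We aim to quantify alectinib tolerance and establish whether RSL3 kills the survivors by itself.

Only one night separates prolonged alectinib exposure from dosing, and ALK can remain suppressed that long in drug-free medium. Vehicle wells may thus be inhibited, inflating apparent tolerance, and RSL3 may effectively be acting in combination. Our interpretation will depend chiefly on ALK activity measured during the assay.

1. We will set assay length with a parental pilot, since alectinib's effect on growth can develop slowly. If inhibition falls short of half, we will extend the assay or report IC30.
2. Using the actual rinsing and replating procedure, we will collect lysates on days 0, 1, 3, 7 and 15, and at dosing and readout. Existing evidence is too limited to fix the recovery time or the size of any bias.
3. We will blot phosphorylated and total ALK beside parental cells and persisters maintained on alectinib. Taking r as their ratio, recovery equals (r_washout − r_on-drug)/(r_parental − r_on-drug). Values near zero indicate continued suppression, and values near one indicate recovery. Phospho-ERK and phospho-AKT will not count, because EGFR/HER3 can restore them without ALK.
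4. We will assay parental cells, maintained persisters, freshly washed persisters and persisters at the earliest recovery. An arbitrary long rest would risk losing tolerance.
5. Change from time-zero counts will accompany vehicle-normalised viability. Growth-rate correction shares the suspect control and cannot remove the problem.
6. Recovered cells will receive RSL3 with and without alectinib. We will retest their tolerance in parallel and corroborate it with caspase activity normalised to viability.
7. Killing without alectinib after recovery will support independence from ALK inhibition. If tolerance and RSL3 sensitivity decline together, we will report the question as unresolved.

We will write "without concurrent ALK inhibition" only where ALK activity is verified. Otherwise, any killing will be described as occurring in inhibitor-free medium one day after washout, with suppression possibly continuing.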